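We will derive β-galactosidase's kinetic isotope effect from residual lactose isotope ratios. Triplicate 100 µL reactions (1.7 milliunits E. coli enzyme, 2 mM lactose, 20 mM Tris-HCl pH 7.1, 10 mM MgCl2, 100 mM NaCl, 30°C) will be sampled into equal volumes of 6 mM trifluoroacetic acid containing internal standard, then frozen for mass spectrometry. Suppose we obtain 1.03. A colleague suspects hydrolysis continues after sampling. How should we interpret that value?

Your colleague's concern is reasonable at first sight, since 6 mM acid looks outmatched by 20 mM Tris. However, only unprotonated Tris can absorb acid, and at pH 7.1, nearly a unit below its pKa, that is roughly 10 to 13% of the total. After mixing, you have 3 mM trifluoroacetic acid against about 1 to 1.3 mM free base. The excess gives a pH near 2.7 to 2.8, where the E. coli enzyme is effectively inactive. Acid hydrolysis of lactose is negligible under such mild, cold conditions.

Even an imperfect quench would do little. Nominally, 1.7 milliunits turns over about 1% of your 200 nmol of lactose per minute at full activity. Moreover, if the internal standard gives you conversion from the same sample as the isotope ratio, extra turnover mostly moves that point along the same fractionation curve.

The enzyme also makes allolactose, which has the same mass as lactose and will be counted with it unless separated. It forms through the same initial bond cleavage as the hydrolysis products, so pooling them should have little effect early on. It could modestly shift the estimate at high conversion, but is unlikely to create the effect.

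I would interpret 1.03 as a real, normal isotope effect, with light lactose reacting about 3% faster than the labelled form. Because the two compete in one solution, it is an effect on kcat/Km, covering steps through the first irreversible one. Continued hydrolysis is not a credible explanation, and your quench can stay as it is.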